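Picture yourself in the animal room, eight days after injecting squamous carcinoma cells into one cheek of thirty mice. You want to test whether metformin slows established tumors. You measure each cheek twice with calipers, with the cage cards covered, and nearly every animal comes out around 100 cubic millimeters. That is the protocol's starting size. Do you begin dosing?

First, try those calipers on an uninjected mouse. You'll get a volume there too, because you are holding skin and muscle. Your hundred cubic millimeters may contain barely any cancer, however carefully you repeat it.

So scan the heads by CT, and let a program subtract each healthy side from its injected side. Enroll and balance on that excess, once it clearly exceeds what normal mice show. Without imaging, the sensible though untested alternative is to randomize on a date chosen beforehand, compare final volumes and abandon fold-change.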